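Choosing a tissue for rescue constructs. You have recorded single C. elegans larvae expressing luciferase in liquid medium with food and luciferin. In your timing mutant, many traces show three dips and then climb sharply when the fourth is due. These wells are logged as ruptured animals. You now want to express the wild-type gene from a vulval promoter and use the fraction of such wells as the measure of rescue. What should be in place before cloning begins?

First establish which tissue is failing. A climb that takes the place of a dip can mark a molt in which the pharyngeal cuticle is not shed. Vulval rupture also raises the signal, so your log may be directing the rescue at the wrong end of the worm.

Repeat the recording and stop it after the climb. Recover the affected animals and some siblings with normal traces, keeping their well numbers. Stock plates cannot supply these animals, because the defect can be absent on agar.

Inspect each head by differential interference contrast microscopy for old cuticle attached through the mouth plug or a partly torn-out pharynx. Then check the vulva for extruded tissue.

If you find vulval rupture, the planned construct is reasonable. If you find stuck cuticle, reconsider the promoters and measure rescue as completion of the fourth molt in liquid. Relabel those wells as three completed molts and one failed attempt, without assigning a time of death.

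This reading of the trace rests on endpoint images of lin-28; lin-46 mutants, so let your own microscopy decide.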